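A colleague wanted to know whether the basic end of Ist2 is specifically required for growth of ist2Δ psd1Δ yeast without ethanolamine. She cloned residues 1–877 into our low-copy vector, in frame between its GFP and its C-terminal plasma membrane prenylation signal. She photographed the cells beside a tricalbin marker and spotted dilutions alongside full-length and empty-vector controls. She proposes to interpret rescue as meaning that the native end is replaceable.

Her reading is sound. Stopping Ist2 at residue 877 is troublesome when the disordered tail is left unattached, since the protein can then mislocalize and seemingly aggregate. Not every lab sees this, so anyone using an unanchored version should inspect their own cells. Her vector supplies a prenylation anchor, which keeps the tail fastened at both ends. She should score the plates as planned and use her photographs to confirm peripheral patches overlapping the tricalbin. Rescue would show that another anchor can substitute for the native end while tethering is maintained.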